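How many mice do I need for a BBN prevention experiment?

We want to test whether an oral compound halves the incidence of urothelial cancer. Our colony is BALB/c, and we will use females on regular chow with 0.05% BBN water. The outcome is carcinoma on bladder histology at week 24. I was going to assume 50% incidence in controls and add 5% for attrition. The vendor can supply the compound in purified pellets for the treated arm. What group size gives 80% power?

Your inputs need changing first. In chow-fed BALB/c females, this exposure mainly produces carcinoma of the renal pelvis and ureter. Expect roughly 85% of evaluable mice to have it by weeks 17–20, while bladder cancer reaches only about 15–20%. Upper tract cancer is also the likeliest reason for wasting and early death. You would lose many controls before week 24, and their bladders would not explain why.

1. **Choose the disease.** For bladder prevention, switch to C57BL/6 males and use their incidence. The remaining steps assume you keep your females and make upper tract carcinoma the outcome.

2. **Give both arms the same chow base.** A purified diet can sharply reduce upper tract cancer while bladder tumors still develop, so those pellets could make an inactive compound look protective. The responsible dietary component is unknown.

3. **Finish near week 17.** Track weight, posture, hematuria and drinking from month one, with humane endpoints in place.

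4. **Calculate the evaluable number.** For 80% power at a two-sided 5% level, n per arm is approximately 7.84 × [p1(1 − p1) + p2(1 − p2)] / (p1 − p2)². Using 0.85 and 0.425 gives 17. An exact test will need somewhat more.

5. **Allow for losing about a third.** Dividing 17 by two thirds gives at least 26 per arm.

6. **Examine every animal, including those found dead.** Section the bladder, both renal pelves and both complete ureters, even if grossly normal. Tumors are often one-sided.

7. **Report the sites separately.** Upper tract incidence is (left-positive + right-positive − bilateral) / mice examined. Recalculate with unexamined deaths included, first as negative and then as positive.

8. **Verify the cause of decline.** Look for invasive upper tract tumors with normal water intake, and investigate alternatives if either is missing.

These planning rates have a narrow evidence base and may not hold at other doses or durations. Pilot them in your colony before committing.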